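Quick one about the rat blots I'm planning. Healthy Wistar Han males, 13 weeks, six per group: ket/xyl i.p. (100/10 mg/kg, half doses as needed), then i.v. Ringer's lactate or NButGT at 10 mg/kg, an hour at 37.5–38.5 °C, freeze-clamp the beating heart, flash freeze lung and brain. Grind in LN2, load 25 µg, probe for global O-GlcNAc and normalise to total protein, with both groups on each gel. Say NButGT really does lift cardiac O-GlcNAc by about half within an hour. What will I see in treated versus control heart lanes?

You'd expect the same ladder of many bands in both groups, darker in the treated hearts, with whole-lane signal about 1.5 times control after normalising to total protein. NButGT inhibits O-GlcNAcase, so the modification builds up on proteins that are already cycling it.

The thing I'd pause over is the anaesthetic. Ketamine-xylazine suppresses insulin release, raises blood glucose and slows the heart, which could shift O-GlcNAc over an hour. But both groups get the same regimen for the same time at the same temperature, so that shift is in your control baseline too. To erase the difference, it would have to nearly saturate the sites or stop their turnover, and neither is likely from an hour of anaesthesia in healthy rats. The occasional top-up should mostly add a little scatter.

So the obvious reading holds. Treated heart lanes should average roughly 50% more signal, with some bands rising more than others. Individual rats may overlap, but with six per group on shared gels, densitometry should show the increase.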